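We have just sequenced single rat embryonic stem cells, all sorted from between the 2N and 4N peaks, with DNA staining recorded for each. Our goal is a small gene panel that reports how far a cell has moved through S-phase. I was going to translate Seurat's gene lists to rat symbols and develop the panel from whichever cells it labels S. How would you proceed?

A panel built that way could describe only early S. Seurat defaults to G1 when both scores are negative, which can mislabel most replicating mouse embryonic stem cells, while late-S cells may read as G2/M. Translating symbols will not help. Rat cells may differ, so compare the labels with your recorded staining and keep every group. Then sequence DNA and RNA from the same cells, including G1 controls. Calculate 100 × replicated bins / analyzed bins, and choose genes whose expression tracks that score between 10% and 90%.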